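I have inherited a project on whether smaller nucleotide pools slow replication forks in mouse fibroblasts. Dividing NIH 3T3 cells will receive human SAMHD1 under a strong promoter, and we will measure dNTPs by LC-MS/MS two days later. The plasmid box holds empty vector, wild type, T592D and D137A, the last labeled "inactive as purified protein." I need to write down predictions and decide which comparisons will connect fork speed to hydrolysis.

The label tells me how D137A behaves in a tube. Its mutation affects an allosteric site and leaves the catalytic site intact, so it may still lower dNTPs when overexpressed. If I called it dead and it slowed forks, I could wrongly conclude that hydrolysis was unnecessary.

My most important job is therefore to add the catalytic mutant D207N as the null, with expression matched by immunoblot.

Next I will sort my predictions by type of defect. D207N should sit near empty vector, D137A between empty vector and wild type, and T592D near wild type. Support for that order is thin, other labs have had mixed results, and mouse cells may differ. I need a pilot before assigning D137A any particular value.

For each dNTP, I will calculate retained depletion as R = (empty vector − mutant) / (empty vector − wild type). A value of zero means the pool is untouched, and one means it fell as far as with wild type. I will estimate uncertainty across independent transfections and compare each mutant with both controls. Since cells also make and consume dNTPs, I cannot read R as a fraction of enzyme speed.

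Before trusting the ranking, I will confirm that D207N gives R near zero and remeasure the extracts by single-nucleotide incorporation.

If D137A comes out above zero, I will ask why. High protein concentration, plentiful GTP or assembly with endogenous subunits might compensate for weak activation, though none is established. Titrating expression toward endogenous levels will test abundance, and repeating in Samhd1-knockout fibroblasts will test help from the mouse protein.

Finally, I will measure fork speed as its own outcome. Even if D137A leaves forks unchanged, I will need the pool measurements to say whether it depleted dNTPs.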